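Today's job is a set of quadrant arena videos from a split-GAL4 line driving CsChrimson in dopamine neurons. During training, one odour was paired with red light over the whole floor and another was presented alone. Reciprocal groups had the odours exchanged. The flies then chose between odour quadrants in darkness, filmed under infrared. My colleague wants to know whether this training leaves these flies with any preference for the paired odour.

Split-GAL4 flies in a quadrant arena make me check what zero means. When the choice is between lit and dark areas, even empty split-GAL4 controls can favour red light, and valence has to be measured against them. Here, though, the choice took place in darkness. No quadrant was red, so attraction to light could not pull flies toward either option. The reciprocal groups also cancel a fixed liking for one odour. If pairing changes nothing, the expected score is zero.

I will do the ordinary analysis. For each group, I calculate (flies in the paired odour − flies in the other odour) / total flies over the same test window. I then average each reciprocal pair into one value and run a one-sample t-test against zero, with n equal to the number of pairs.

I will send back the mean and its confidence interval. A reliably positive value means this training produces a preference for the paired odour, and a reliably negative one means the flies avoid it.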